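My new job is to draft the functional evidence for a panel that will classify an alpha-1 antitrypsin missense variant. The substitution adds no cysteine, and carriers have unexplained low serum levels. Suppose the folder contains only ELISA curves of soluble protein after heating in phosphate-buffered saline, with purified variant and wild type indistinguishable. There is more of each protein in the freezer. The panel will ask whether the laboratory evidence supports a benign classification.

Any benign argument would rest on those curves, and all I can honestly write is "no difference in dilute buffer". A serpin variant can pass that test and still fall short of wild type in 30% Ficoll, perhaps through crowding, perhaps through Ficoll's chemistry. That is known for yeast-made C1-inhibitor with an added cysteine, so I can't assume it for mine. Still, antitrypsin is aggregation-prone, and the serum levels justify looking.

I'll thaw both proteins and make them 250 μg/ml in PBS with 0.1% polyethylene glycol, with and without 30% Ficoll. After two hours at a spread of temperatures, I'll try matching Ficoll across tubes, because it slows sedimentation and might skew the ELISA. Then I'll spin at 10,000 × g for 20 minutes and read soluble antigen against each mixture's 4 °C control.

A Ficoll-only gap would need native PAGE confirmation, and wouldn't prove a defect in liver cells. A double match would leave the low serum levels unexplained, so I'd request activity and secretion assays at 37 °C. For now, I'll advise against calling it benign.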